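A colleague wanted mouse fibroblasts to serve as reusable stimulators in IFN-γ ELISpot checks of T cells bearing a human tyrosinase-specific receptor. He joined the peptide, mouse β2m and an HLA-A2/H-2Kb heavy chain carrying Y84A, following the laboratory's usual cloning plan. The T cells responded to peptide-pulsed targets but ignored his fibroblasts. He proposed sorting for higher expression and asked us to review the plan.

Rebuild before sorting. Chimeric single-chain trimers containing mouse β2m can fail completely with a working TCR, whether they carry Y84A or a disulfide trap. Use human β2m despite the mouse host, restore Y84 and introduce H74L (mature numbering), keeping the peptide linker free of cysteine. This is the best-supported starting design, but the evidence is narrow and the change responsible is unknown. Confirm surface human β2m, then test the new fibroblasts beside an irrelevant-peptide version, with pulsed targets as the positive control. Accept them only if the response is peptide-specific.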